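When a microbe performs badly, how do you know the fault is in the microbe? Take Corynebacterium glutamicum with its lactate-making enzyme deleted. In an oxygen-limited fermentor dosed with ammonia, it grows poorly, and you might throw it out. Add urea and it recovers, possibly because it needed more nitrogen or carbon dioxide.

It had sugar all along. So remember that cells can have fuel, still lack something, and leave you measuring the limits of your recipe. Let's carry that into animal behaviour.

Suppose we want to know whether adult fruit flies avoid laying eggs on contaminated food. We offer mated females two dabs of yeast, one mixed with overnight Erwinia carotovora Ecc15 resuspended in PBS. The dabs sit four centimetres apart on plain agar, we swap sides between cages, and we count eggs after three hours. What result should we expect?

Look at what the bacteria have to live on. The yeast stands in for the sugar, and plain agar for the recipe with something left out. If they make little repellent, the eggs may be divided about evenly, and we'd announce that mothers don't care. That is only a suspicion for adults. For larvae, we know that they rapidly leave this mixture on nutrient agar and stay on plain agar, apparently because the stationary-phase bacteria need more than yeast paste to get going again.

The plate, then, belongs to the stimulus, and here we enrich the whole base because no single ingredient has been identified. Run the choice on both LB agar and plain agar, resting the dabs for 30 minutes before admitting flies. On a spare LB plate, check that larvae leave the same mixture. Avoidance by females only on LB would show that plain agar had concealed their preference.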